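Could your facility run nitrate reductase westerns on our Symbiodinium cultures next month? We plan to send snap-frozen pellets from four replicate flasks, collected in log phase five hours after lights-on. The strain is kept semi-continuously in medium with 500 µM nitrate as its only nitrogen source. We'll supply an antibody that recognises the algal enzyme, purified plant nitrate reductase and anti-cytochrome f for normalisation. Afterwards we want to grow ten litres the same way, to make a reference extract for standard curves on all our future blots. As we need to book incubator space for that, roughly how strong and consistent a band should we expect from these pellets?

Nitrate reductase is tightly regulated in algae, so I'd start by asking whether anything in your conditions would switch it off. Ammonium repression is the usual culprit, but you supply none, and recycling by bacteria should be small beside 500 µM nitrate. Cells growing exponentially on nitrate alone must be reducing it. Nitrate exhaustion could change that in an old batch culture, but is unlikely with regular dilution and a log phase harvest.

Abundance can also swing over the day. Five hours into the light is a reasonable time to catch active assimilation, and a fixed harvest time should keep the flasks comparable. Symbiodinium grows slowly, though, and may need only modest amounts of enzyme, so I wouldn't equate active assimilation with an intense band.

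Could the amount be too small to detect at all? Your conditions alone can't settle that, but the limited experimental evidence for these algae suggests that steady growth on nitrate gives faint, inconsistent or absent bands. That is what I'd expect from your pellets, even with good plant enzyme and cytochrome f signals. Ten litres grown that way could cost weeks and yield an extract useless for standard curves, and you might wrongly blame the antibody.

The practical recipe for a strong band is starvation followed by resupply. Move log phase cells into nitrogen-free medium for four days, then add 500 µM nitrate, with no ammonium, under about 150 µmol photons per square metre per second. Harvest at three and six hours and freeze promptly, since the protein disappears within hours of nitrate removal.

Send us small induced pellets alongside your four next month. Hold the booking until that blot confirms the better harvest time, then make the reference extract from induced cells.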